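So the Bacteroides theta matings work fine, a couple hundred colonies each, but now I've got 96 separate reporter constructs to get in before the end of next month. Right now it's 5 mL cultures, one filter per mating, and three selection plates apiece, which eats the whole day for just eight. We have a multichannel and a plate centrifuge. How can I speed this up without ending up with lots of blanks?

Move to deep-well plates and filter-free spot matings, with one selection plate per construct. A couple hundred colonies won't survive unlimited scaling down, so first pilot eight constructs at full and quarter volume.

Grow donors in 1 mL wells, subculturing to mid-log, and grow one large flask of recipient to your usual density. Spin the donors at about 3,000 x g for 10 minutes and wash once to remove antibiotic. Add recipient at your usual ratio, concentrated if necessary, then spin again and resuspend in 15 to 20 µL. Spot onto well-dried nonselective agar, spaced so they can't merge, and keep your current mating time and atmosphere. Agar in 24-well plates prevents cross-contamination and makes harvesting easy.

Resuspend each spot in 150 µL and spread it all on one selection plate with beads. If 1 mL of donor scales proportionally, expect roughly 40 colonies. If the pilot gives fewer than about 20, combine two wells per construct. If it gives plenty, run 10 µL drips down square plates, eight constructs each.

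Do two batches of 48, each with a known good donor and a recipient-only control. Restreak two colonies per construct and confirm their identity by PCR or sequencing. Freeze the donor plate in glycerol at the start, so any blanks can be repeated by your filter method in one day.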